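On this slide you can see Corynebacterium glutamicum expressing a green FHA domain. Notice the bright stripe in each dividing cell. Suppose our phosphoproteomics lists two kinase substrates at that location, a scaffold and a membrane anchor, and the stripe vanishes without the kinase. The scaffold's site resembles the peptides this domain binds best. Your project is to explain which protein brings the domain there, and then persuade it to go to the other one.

You probably want to exchange the motifs, starting three residues after the phosphothreonine. But the domain meets entire proteins, in unequal amounts. It may touch a second surface, and one protein may offer most of the available phosphate because it is plentiful, exposed or slowly dephosphorylated. Your exchange could leave both advantages where they were.

So begin by turning each threonine into alanine. Check cell shape in the medium you actually use, since a damaged septum confuses the readout. Suppose only the scaffold mutation erases the stripe. The anchor can remain phosphorylated and still fail to take over.

Next, bring in domains with different peptide tastes. If they all choose the scaffold, availability becomes a good suspect. Now do your motif exchange as a diagnostic, checking that both chimeras are phosphorylated. If recruitment stays with the scaffold, the motif cannot be the whole explanation.

Here is where I want most of your effort. Model the domain with each full phosphoprotein in AlphaFold3. Both may dock confidently, so inspect the interfaces and predicted aligned errors. What touches only in the scaffold complex? Look beyond the familiar binding loops. Then change a couple of those residues on the scaffold, on the sensor, and on both. You can borrow sensor residues from a homolog that is not recruited. You are looking for weakening from either side, perhaps more when combined. Check phosphorylation and sensor levels, and watch for bright clumps, because aggregation also drains the stripe.

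Finally, attempt the move in cells lacking the scaffold's phosphosite. Screen other domains, or transplant the extra surface with the motif. Demand dependence on the kinase and the anchor's threonine, and retest with the scaffold site restored if you need it.

Neither route is proven. Second contacts rest on limited modeling and localization, and availability remains a hypothesis, so your own controls must decide.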